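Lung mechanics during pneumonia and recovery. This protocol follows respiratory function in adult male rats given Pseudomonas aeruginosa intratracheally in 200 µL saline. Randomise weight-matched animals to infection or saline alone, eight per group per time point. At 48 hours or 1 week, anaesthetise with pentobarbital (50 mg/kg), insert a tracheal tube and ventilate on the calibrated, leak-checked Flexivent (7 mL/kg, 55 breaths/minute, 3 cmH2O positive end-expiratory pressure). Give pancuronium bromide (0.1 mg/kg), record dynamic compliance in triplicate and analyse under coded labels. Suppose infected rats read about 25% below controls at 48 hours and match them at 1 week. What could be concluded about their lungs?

If this misled you despite good calibration and saline controls, the likeliest step would be interpreting compliance, since it is measured during airflow and narrowed airways can lower it. However, the Flexivent fits resistance and compliance separately, and a rat's respiratory time constant is roughly 0.05 seconds against a cycle of about a second. Losing 25% through narrowing alone would take severe, patchy obstruction, which should show in the resistance from the same recordings. Some small airways may plug, but alveolar flooding, collapse and surfactant dysfunction readily explain a fall this large at 48 hours.

The other blind spot is that the one-week rats are different animals. If the sickest died first, selection could resemble recovery, but that requires appreciable losses, which your records would show.

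Assuming few such losses, you could conclude that infection made the lungs less compliant at 48 hours and that compliance returned to control levels by one week, within the precision of your groups. The chest wall is unlikely to have changed. This fits resolving pneumonia with a temporary loss of aerated lung, although it does not establish that the tissue itself stiffened or that inflammation and bacteria have fully cleared.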